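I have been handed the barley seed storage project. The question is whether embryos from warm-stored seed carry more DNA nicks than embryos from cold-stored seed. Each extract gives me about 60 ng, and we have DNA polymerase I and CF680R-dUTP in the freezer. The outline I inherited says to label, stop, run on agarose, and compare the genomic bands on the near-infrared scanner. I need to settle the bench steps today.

I should spin every stopped reaction through a P30 gel-filtration column before it goes on the gel. CF680R-dUTP stocks carry fluorescent impurities that migrate alongside genomic DNA, so distance from the free nucleotide cannot tell me that a band is all incorporated label. Left in, they would inflate both seed lots and pull their ratio toward one. I will run no-DNA and no-polymerase reactions with the full dye amount, before and after cleanup, and check that the cleaned ones are almost blank. Then I will normalize to the DNA actually recovered.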